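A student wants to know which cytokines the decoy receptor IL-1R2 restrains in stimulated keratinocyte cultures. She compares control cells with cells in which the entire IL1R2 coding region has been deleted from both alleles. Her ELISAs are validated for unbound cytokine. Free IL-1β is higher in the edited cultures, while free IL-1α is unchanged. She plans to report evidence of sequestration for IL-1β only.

A hasty verdict that IL-1α might still be stuck on the decoy would misread this experiment. To see why, start from where the extra free cytokine comes from.

Let B be the pool the receptor normally holds, and let f be the fraction that an intervention leaves unbound. With equal production and no turnover, the rise is approximately f × B.

When the intervention is a neutralizing antibody, f is unknown for each cytokine. An antibody can free one and leave another attached, even at overlapping sites. An unchanged level then says little until release from preformed complexes has been tested.

Here the coding region is gone, so the edited cells have no IL-1R2 to hold either cytokine. Thus f = 1 for both, the rise is approximately B, and no displacement assay is needed.

She should compare each cytokine between genotypes as planned and report the differences with their uncertainty. The IL-1β increase supports sequestration. IL-1α shows no evidence of it, which fits a small pool or, once turnover is allowed, quick clearance of the unbound cytokine.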